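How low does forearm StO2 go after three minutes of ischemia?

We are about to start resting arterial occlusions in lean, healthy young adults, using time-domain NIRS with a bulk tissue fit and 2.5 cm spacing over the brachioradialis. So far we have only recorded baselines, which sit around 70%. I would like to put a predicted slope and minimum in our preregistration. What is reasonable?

I would register a decline of about 4 percentage points per minute and a minimum near 58%. Multiply the rate by the duration and subtract that from baseline: 70 − 12 = 58. Ordinary slopes of 3 to 5 would put the minimum between 61% and 55%, provided the decline stays linear.

You may see rates near 11 quoted for clinical continuous-wave oximeters, and oxygen-consumption arithmetic can suggest something similar. That would predict a minimum below 40%, far too low for your setup. StO2 is shaped by the tissue sampled and the device's algorithm, so choose reference values that match your instrument, spacing and muscle. Similar baselines do not imply similar slopes, and the depth sensitivity of time-domain NIRS is no reason to predict a quicker drop.

These values have not been established across time-domain designs, so run a few pilot occlusions before registering. Keep the muscle fixed, note fat thickness, and fit the first 60 seconds. Check that the finger pulse is absent, since a slow decline cannot by itself tell you that the cuff leaked.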